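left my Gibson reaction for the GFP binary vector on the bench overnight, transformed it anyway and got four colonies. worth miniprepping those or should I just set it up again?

Miniprep all four, since you only need one good clone. A night on the bench can lower the yield, but anything that assembled properly may well be fine.

With so few colonies, some could be empty vector or carried-over template, especially if a vector-only plate gave a similar count. Run a diagnostic digest, then send a good one for whole-plasmid sequencing to check the junctions and GFP. If the backbone is low copy, prep 5 to 10 mL.

If you have fragments left, set up a backup while the cultures grow. Use 50 to 100 ng of vector with a two- to threefold molar excess of insert, incubate at 50°C for up to an hour and freeze it. Transform that only if all four fail.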